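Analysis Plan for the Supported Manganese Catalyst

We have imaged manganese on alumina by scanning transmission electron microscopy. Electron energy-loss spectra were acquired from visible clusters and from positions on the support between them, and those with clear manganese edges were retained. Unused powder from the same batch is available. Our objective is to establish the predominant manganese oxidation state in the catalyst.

The primary comparison will be between clusters and bulk powder. Support positions with clear edges may contain smaller accumulations, so their agreement with clusters will not count as evidence about highly dispersed manganese, which could be the majority.

We will measure bulk XANES on the same batch and calibrate both techniques against the same manganese compounds. The batch assignment will follow the bulk result. Any discrepancy will prompt checks for unsampled manganese, preparation effects and beam damage. Should bulk measurement prove unavailable, we will report only local states and their relative loadings.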